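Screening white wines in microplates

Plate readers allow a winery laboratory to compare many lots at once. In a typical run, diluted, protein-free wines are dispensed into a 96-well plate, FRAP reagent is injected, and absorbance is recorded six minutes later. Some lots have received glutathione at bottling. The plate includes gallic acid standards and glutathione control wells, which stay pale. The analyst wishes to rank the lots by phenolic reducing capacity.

Phenol and thiol signals do not add in FRAP, whether the vessel is a cuvette or a well. Twice as much thiol as phenol can approximately double the response, with certain pairs nearing five times the sum. Pale controls therefore offer no reassurance. Supplemented lots may rank too high, with the largest relative errors in phenol-poor wines.

Pretreat portions of each wine with mercury(II) acetate, aiming for 2.5 moles per mole of thiol, before injecting the reagent. When thiol content is unknown, spread a dose series across a row and take the plateau among clear wells. Inspect the plate, because the reader counts turbidity from overdosing as colour. Underdosing also reads high. Rank the wines by their masked values, and discard the plates as hazardous waste, since mercury is highly toxic.

Experience is largely limited to pure compounds, so validate each plate. Blanks should agree with and without mercury, and masked gallic acid plus glutathione should fall within about 10% of gallic acid alone. To rank total capacity instead, choose the nearly additive CUPRAC assay.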